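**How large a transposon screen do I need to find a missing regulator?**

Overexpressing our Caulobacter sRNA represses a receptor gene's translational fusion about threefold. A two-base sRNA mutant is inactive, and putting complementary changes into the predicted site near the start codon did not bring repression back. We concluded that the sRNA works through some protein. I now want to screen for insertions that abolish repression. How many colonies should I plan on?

Postpone the screen, because you have not yet shown that there is an intermediate to find. One sRNA segment can pair at two places on a message. If repression requires both, your repaired fusion still has a broken contact, and it would behave just as you describe.

Search the full leader and first codons against the dozen or so sRNA bases spanning your mutation. Hide the known hit, permit wobbles, and read the sequence yourself for short matches that software discards. If another candidate appears, draw both helices and work out which bases face the mutation. Make a fusion compensated at the new site and another compensated at both, leaving the initiation signals and folding intact.

Test all four fusions against empty vector and both sRNA versions. For each fusion, fold repression is its vector signal divided by its signal with sRNA. If the doubly compensated fusion is repressed by the mutant and escapes the wild type, you have evidence of direct pairing, which you can check by gel shift.

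If no candidate appears, or joint repair fails too, consider misfolding and a mistaken prediction alongside indirect control. That is the time to size a screen.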